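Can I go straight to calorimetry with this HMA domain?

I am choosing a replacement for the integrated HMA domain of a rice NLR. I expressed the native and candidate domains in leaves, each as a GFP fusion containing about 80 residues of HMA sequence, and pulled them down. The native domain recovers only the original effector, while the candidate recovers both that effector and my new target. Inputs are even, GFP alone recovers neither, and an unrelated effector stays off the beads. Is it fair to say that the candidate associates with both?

Yes, that is a fair reading, and calorimetry is a sensible next step.

A lingering band for the original effector becomes ambiguous when the bait is a whole chimeric NLR. Most of that protein is unchanged from its parent, and those shared regions can bring the effector down regardless of which domain you inserted. That experiment needs a receptor with the integrated domain removed.

Your baits contain only the HMA domain and GFP. There is no coiled-coil, NB-ARC or LRR region for the effector to hold on to. Removing the domain would leave GFP alone, which you have already shown to be negative.

So report that the candidate domain associates with both effectors in leaves. Then purify the three proteins, dialyse them into the same buffer, and titrate each effector against the domain, with a titration into buffer to correct for heat of dilution. This will test whether binding is direct, which a leaf extract cannot establish. Save the word "recognition" until you have built the receptor and seen it activate.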